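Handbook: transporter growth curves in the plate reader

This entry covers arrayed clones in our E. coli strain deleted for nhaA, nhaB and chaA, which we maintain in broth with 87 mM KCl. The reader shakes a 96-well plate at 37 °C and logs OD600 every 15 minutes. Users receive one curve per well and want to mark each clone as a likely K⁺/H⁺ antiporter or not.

Each alkaline growth curve reflects both the clone's activity and the host's own tolerance. Maintenance broth has enough potassium to make vector wells rise at pH 8.0, while pH 8.5 can flatten the curves of true positives.

1. Fill wells with medium lacking added KCl, because this is what suppresses the background. Use 10 g/L tryptone, 5 g/L yeast extract and 100 mM HEPES–Tris, pH 8.0, without NaCl, NaOH or KOH.
2. Include vector, known K⁺/H⁺ antiporter and Na⁺(Li⁺)-only antiporter wells. The last reveals rescue by stray sodium. Duplicate the layout at pH 7.0, where everything must grow.
3. Inoculate at 1% from pH 7.0 precultures grown without KCl to OD600 1.0, which limits potassium carryover.
4. Score at 24 hours, because shorter programs may end during the lag.
5. Require growth of the positive control and failure of both negatives. The conditions are thinly tested and batches vary, so otherwise find the mildest pH between 7.5 and 8.5 that separates them.
6. Retest negatives with 87 mM KCl in case their affinity is low, and confirm hits in everted vesicles, since growth is indirect evidence.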